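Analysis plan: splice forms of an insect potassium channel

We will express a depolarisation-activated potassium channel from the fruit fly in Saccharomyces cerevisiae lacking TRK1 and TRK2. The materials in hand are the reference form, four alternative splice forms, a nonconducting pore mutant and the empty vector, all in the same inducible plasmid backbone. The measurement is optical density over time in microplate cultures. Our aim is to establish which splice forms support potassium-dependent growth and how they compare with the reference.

Before comparing splice forms, we will titrate the reference channel against empty vector and fix KCl just below the concentration at which empty vector starts to grow. The series will be 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. It will be made in the final assay base, because ammonium, pH and stray potassium can shift the threshold.

We will not default to 1 mM or less. A channel opened by depolarisation should be mostly closed at yeast's strongly negative membrane potential, so it may reduce the potassium requirement only slightly. Full-length hERG, our guide, needs about 5–10 mM and appears inactive at 1 mM. Selection that harsh could make every splice form look dead.

Cultures will be pregrown with 100 mM KCl, washed thoroughly and started at OD 0.05 in inducing medium buffered to pH 6.0 without potassium. We will read them for four to five days at room temperature, moving to 30°C only if rescue is verified there.

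Growth rate is defined as the slope of ln(blank-corrected OD) against time. At each concentration we will calculate the reference rate minus the empty-vector rate. The working concentration will be the one with the largest reproducible difference while empty vector remains nearly flat. If both controls stall under selection yet grow at 100 mM, we will raise potassium. If both grow, we will reduce it. Yeast with intact transporters will play no part in this decision, as it grows on traces.

Each splice form and the pore mutant will then be scored against both controls at that concentration. Any strain growing poorly at 100 mM will be flagged for toxicity or poor culture health.

The voltage explanation is untested, and experience with hERG varies among laboratories. We will therefore interpret the splice forms only if the fly reference reproducibly outgrows both negative controls.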